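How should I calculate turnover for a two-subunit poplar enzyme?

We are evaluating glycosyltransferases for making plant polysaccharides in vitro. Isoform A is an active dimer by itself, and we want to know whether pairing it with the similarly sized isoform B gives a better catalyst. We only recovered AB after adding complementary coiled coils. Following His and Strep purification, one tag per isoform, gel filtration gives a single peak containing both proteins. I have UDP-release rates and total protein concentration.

The natural move is to divide the rate by total dimer concentration, but that gives only the pool average, k_obs. A pairs readily with itself, while AB needs a tether. In that situation, even two affinity steps and gel filtration can leave a large share of AA, possibly around half. Whether that happens with your enzymes needs measuring.

1. Determine the molar ratio R of A to B in the assayed pool by quantitative mass spectrometry, and look for drift across the peak. Seeing both proteins does not establish their proportions.

2. If only AA and AB are present, calculate the AB fraction as f = 2/(R + 1). A ratio of 3 means half is AB.

3. Assay A alone under the same conditions to get its per-dimer rate, k_AA.

4. Calculate k_AB = [k_obs − (1 − f) × k_AA]/f, including the uncertainty in f.

This is mass balance that assumes the dimers act independently. To test it, find a mutation that breaks AA but spares AB, then remeasure composition and rate. Until you know f, describe the homodimer contribution as undetermined.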